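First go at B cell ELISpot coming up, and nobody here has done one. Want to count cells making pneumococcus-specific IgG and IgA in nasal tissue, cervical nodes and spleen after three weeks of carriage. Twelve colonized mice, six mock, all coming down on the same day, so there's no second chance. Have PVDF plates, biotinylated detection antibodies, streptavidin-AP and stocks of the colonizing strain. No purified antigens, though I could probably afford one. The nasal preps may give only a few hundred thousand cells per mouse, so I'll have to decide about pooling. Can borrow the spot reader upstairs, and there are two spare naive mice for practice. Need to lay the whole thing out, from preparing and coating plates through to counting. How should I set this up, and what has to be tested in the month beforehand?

I'd coat with your colonizing strain, and spend the money on PspA of the matching family as a cleaner second antigen for spleen and nodes. Grow bacteria both to mid-log and as biofilms, since pneumococci colonize as biofilms and broth lysate alone may miss part of the response. For biofilms, dilute 1:100 into Todd-Hewitt with 0.5% yeast extract in polystyrene dishes, grow for 24 hours at 37°C in 5% CO2, and keep the adherent layer. Check a spare dish with crystal violet, as poor biofilm formers add little. Wash each preparation, sonicate in PBS without detergent, clarify, filter and freeze one batch of each.

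This week, if your protocol allows, immunize one spare mouse with killed bacteria from both cultures in alum, boost on day 14, and harvest five days later alongside the naive one. Use their spleens to compare coats of 3, 10 and 30 µg/mL, titrate detection antibodies and set up the reader. Rehearse the nasal dissection on both, checking yield, timing and total IgA spots.

The day before harvest, wet membranes with 15 µL of 35% ethanol for under a minute, wash, and coat with 100 µL overnight at 4°C. Biofilm lysate isn't certain to give more spots, especially for IgA, so run both lysates separately at equal protein for spleen and nodes, and mix them for the scarce nasal cells. Include uncoated wells and total IgG and IgA wells, for which you'll need capture antibodies (10 µg/mL). Wash and block for two hours with RPMI containing 10% FCS.

Mash spleens and nodes, and lyse splenic red cells. Digest nasal mucosa with 1 mg/mL collagenase plus DNase for 30 minutes at 37°C, then strain and wash well. Recruit two helpers and process mixed batches of colonized and mock mice, keeping cells on ice. Save serum and culture nasal washes to confirm carriage.

Plate spleen and nodes in duplicate threefold dilutions from 500,000 cells, or from 50,000 for total Ig. Pool nasal cells in threes, giving four colonized and two mock pools, only if the pilot yields under about 300,000 per mouse. Otherwise keep mice separate, with two 75,000-cell wells for IgA, one for IgG and the remainder for controls.

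Incubate unstimulated and undisturbed overnight at 37°C in 5% CO2. Wash with PBS-Tween between steps, adding detection antibody (about 1 µg/mL, two hours), then streptavidin-AP (1:1,000, one hour). Rinse without Tween, develop with filtered BCIP/NBT for 5 to 15 minutes, rinse in water and dry in the dark.

Count blind with fixed settings, subtract uncoated wells, and report spots per million cells and per tissue.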